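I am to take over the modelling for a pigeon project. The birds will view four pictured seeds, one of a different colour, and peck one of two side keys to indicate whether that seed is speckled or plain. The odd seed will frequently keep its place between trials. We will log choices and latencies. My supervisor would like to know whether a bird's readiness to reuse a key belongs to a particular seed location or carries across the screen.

My first instinct is to see whether the last key still helps after the odd seed moves. But in people doing this sort of search, that test gives the wrong overall picture. It shows practically no carry-over, although responses made two or more trials earlier do help at other locations. Maybe the stored location gets fuzzier with time, or maybe a small widespread benefit is briefly offset by an inclination to change keys after a move. Pigeons need not resemble people here, so I want an analysis that can come out either way.

First, I'll agree with my supervisor how small a saving counts as negligible. I'll label every trial by whether its key and target location match those one to eight trials earlier, doing this before discarding anything.

Then comes the decisive calculation. Using only changed-location pairs, I'll take each bird's latency for switched keys minus its latency for repeated keys. I need one value for lag one and another pooling lags 2 to 8, each with a confidence interval across birds. If both intervals allow only negligible savings, a location-specific model will do.

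Otherwise I need to model whole sessions. Each location gets its own starting bias in an accumulation model, updated after every peck:

new bias = retention × old bias + step × key × weight.

Key is +1 or −1. For partial transfer, I'll use weight = exp(−distance/range), measuring distance from the odd seed. For complete transfer, the weight is always 1. For strict specificity, it is 1 at the odd seed and 0 elsewhere. All three get the same rules for colour and position priming, so that their AIC differences reflect response transfer. With human observers, the graded version comes out well ahead.

Finally, I'll draw predictions over the observed savings at all eight lags, with separate panels for places that had held the odd seed, an ordinary seed or nothing. That will expose any mistiming of the predicted transfer.

I'll ask for complete, ordered session logs, and call the birds' priming location-specific only if the older lags pass the same test as the latest one.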